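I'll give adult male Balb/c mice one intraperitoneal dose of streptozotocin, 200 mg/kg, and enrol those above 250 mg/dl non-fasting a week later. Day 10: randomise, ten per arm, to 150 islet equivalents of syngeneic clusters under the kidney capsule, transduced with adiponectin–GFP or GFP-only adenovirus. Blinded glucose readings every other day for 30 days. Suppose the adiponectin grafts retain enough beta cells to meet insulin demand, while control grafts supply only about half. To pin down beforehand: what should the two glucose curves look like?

Streptozotocin at 200 mg/kg should remove most native beta cells in the mice that become diabetic, so glucose will mainly follow graft output. Both arms should start at similar values, probably around 350–500 mg/dl. Grafts need roughly one to two weeks to revascularise, so early readings may be erratic and overlap.

Could recovery of the native pancreas bring the controls down too? It would have to replace about half of insulin demand within a month. That is unlikely in adults with established diabetes after this dose. An occasional mouse enrolled just above 250 mg/dl may have useful residual function, but randomisation should spread such animals between the arms, and they would add scatter without closing the gap.

A graft that meets demand will regulate its secretion, so glucose should level off near normal. A graft supplying half will lower glucose somewhat, but cannot fully restrain hepatic output or handle meals. Glucose is not linear in insulin supply, so the control plateau can only be estimated loosely, and non-fasting readings will fluctuate with feeding.

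I expect the curves to start together and separate over the first one to two weeks. The adiponectin curve should fall to roughly 100–200 mg/dl and stay there through day 30, while the GFP curve should improve only partly and remain diabetic, at roughly 300–400 mg/dl with wider scatter.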